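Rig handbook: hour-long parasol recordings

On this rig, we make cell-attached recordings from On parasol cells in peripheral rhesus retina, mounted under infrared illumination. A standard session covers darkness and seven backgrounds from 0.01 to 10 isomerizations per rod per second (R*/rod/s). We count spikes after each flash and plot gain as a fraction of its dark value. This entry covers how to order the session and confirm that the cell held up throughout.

1. **Confirm sensitivity in fresh tissue.** Expect about 4–5 spikes to 0.001–0.002 R*/rod. Backgrounds shown to previous cells count as exposure.
2. **Finish darkness first, using several flash strengths.** Dark gain is nonlinear and slightly below maximum because weak responses are suppressed.
3. **Monitor drift at 0.05 R*/rod/s, immediately and after each background.** Weak responses are linear there. Revisiting darkness can hide rundown or fail stable cells, because exposure appears to ease suppression even without appreciable bleaching. Recovery time is poorly known.
4. **Deliver 10 ms flashes once per second.** Fix reference strength for comparability, and scale test flashes for similar, unsaturated responses.
5. **Wait for gain to plateau.** Maintained firing can keep changing for minutes, so subtract each trial's baseline before dividing by flash strength.
6. **Drop stretches with lasting reference shifts.** Changes exceeding trial-to-trial uncertainty suggest drift.
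7. **Normalize to the opening dark block, stating its flash strength.** Later blocks may be inflated. Report reference-normalized gain too.
8. **Fit G = Gmax/(1 + I/I0) against background I.** I0 halves gain. Leave Gmax free, since darkness underestimates it.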